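A little anhydrotetracycline, added as a culture is inoculated, can hold back E. coli whose expression plasmid has no insert. The reason is unknown. Because these cells are the control in tests of growth-inhibiting proteins, real inhibition can be missed unless induction is delayed.

In worm feeding experiments, the control may be L-glucose, which resembles glucose but isn't metabolised. It sometimes triggers the same response, so subtracting it removes real signal. In each case the control does some of the treatment's work.

Exercise.

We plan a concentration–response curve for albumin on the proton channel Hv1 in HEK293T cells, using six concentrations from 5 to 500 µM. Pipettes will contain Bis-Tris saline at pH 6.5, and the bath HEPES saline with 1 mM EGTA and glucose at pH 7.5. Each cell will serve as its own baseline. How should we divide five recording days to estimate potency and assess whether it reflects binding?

Solution. Any timetable depends on the baseline leaving room for a response. If a routine ingredient has already spent that room, extra replicates merely measure a small difference more precisely. Here EGTA matches the early inducer or the substitute sugar, and easier channel opening matches the slowed growth or the worm's response. The curve would be flat, suggesting that albumin has no potency. Using each cell as its own control cannot help, because EGTA is present throughout.

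On its own, 1 mM chelator shifts activation in these cells by around −40 mV, leaving nothing for albumin to add. Make the working bath without chelator or added divalent ions. Spend the first day on plain bath, 500 µM albumin, EGTA and the combination, at equal pH. Give two days to the chelator-free curve, expecting a half-maximal rise in current at 0 mV near 75 µM. Use the last two for H140A, to test zinc removal, and S3–S4 loop mutants, to test specific contact. Book a separate FRET session to confirm association.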